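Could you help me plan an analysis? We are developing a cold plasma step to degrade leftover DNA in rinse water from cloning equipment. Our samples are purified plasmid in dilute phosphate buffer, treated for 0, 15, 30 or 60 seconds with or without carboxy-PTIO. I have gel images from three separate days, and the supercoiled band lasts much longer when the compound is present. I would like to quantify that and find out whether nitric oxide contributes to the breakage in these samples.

The usual comparison with and without scavenger will serve you well.

Carboxy-PTIO needs extra care when the target is a living cell. On its own it can produce around 60% comet damage in lymphocytes, a score that plasma then leaves unchanged. Findings in other cells and assays are mixed, so anyone working with cells should test it on their own, unexposed. Your samples are purified plasmid, without metabolism, membranes or nucleases, and your question concerns free DNA. That cellular artefact cannot arise, so go ahead as follows.

1. Measure the supercoiled, open circular and linear bands in unsaturated images. Subtract background and apply your usual correction for the different staining of supercoiled DNA.
2. Express damage as the open circular plus linear signal divided by the total for that lane.
3. Plot damage against treatment time for both series, showing each day separately. A shared low start followed by a slower rise with carboxy-PTIO indicates protection.
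4. Choose times at which the buffer samples are clearly damaged but retain some supercoiled DNA. Once that band has gone, this measure cannot register further breaks.
5. Compute protection as 1 − (S − S₀)/(V − V₀). S and V are the damaged fractions with scavenger and buffer, and S₀ and V₀ come from their zero-second lanes.
6. Report the mean and spread across the three days, treating each day as one replicate.
7. Confirm the attribution with a chemically unrelated scavenger or a direct nitric oxide measurement, because carboxy-PTIO also reacts with other species.

If those lines of evidence agree, you can conclude that nitric oxide or its products contribute to breaking naked DNA under your treatment conditions.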